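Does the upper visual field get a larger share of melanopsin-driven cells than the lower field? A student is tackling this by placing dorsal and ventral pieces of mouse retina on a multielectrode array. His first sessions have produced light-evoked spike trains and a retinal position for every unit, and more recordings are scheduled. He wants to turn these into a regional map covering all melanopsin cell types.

Spikes arise when synaptic and melanopsin currents together cross threshold. Blocking synapses therefore leaves only strong cells, probably M1, answering 10 s steps. These make up about a third of candidates.

Revealing weaker cells requires preserving synaptic input while holding it constant. So, before blockade, compare melanopsin-high and melanopsin-low steps that match both cone opsins and both saturate rods. A late excess without a corresponding onset excess then suggests melanopsin.

Strong cells mostly fail that comparison, so **map cells passing either test**. Laboratories' findings disagree, so check each region against melanopsin-knockout tissue.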